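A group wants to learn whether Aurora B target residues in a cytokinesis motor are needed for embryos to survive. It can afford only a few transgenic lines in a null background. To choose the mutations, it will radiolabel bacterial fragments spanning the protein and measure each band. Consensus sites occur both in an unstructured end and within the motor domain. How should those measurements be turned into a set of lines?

Start with what produces a band. A fragment must contain a suitable residue, and the kinase must act on it in that particular construct. An empty lane therefore doesn't establish that the residue is missing. Indeed, a fragment that Aurora B leaves unlabeled can contain a shorter piece that labels well. This rests on one kinesin fragment pair, so it needs checking for this motor.

The cause is unknown. Misfolding might hide real sites in the long piece, or shortening might expose sites that are normally out of reach. Thus a negative cannot exclude a region, and a positive supplies only a candidate. Nor does intensity measure what an embryo needs: mutants in a bright region can still rescue while mutants in a blank one fail. Spending every line on the strongest band could miss the residue that matters.

The steps follow from this.

1. Design fragments around clusters of predicted sites, including those in the motor. Add folded full-length protein if available.
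2. For each negative fragment with predicted sites, make a shorter piece retaining them. Let the sites determine its boundaries.
3. Assay the pair together at matched loading with Aurora B, INCENP and a known substrate. Because the kinase labels itself, count only bands absent from kinase-dead, tag-only and no-substrate controls.
4. Keep the region if the short piece labels. If both label, also suspect the original assay. If neither labels while the known substrate does, rank it lower without excluding it.
5. Identify labeled residues by alanine substitution or mass spectrometry, and seek their phosphorylation in native protein.
6. Compare alanine, glutamate and wild-type transgenes for rescue. If both mutants are expressed but fail while wild type rescues, the residue matters, although this doesn't prove that it is phosphorylated.

Allocate lines across the retained regions, including any motor candidate found only in a short piece.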